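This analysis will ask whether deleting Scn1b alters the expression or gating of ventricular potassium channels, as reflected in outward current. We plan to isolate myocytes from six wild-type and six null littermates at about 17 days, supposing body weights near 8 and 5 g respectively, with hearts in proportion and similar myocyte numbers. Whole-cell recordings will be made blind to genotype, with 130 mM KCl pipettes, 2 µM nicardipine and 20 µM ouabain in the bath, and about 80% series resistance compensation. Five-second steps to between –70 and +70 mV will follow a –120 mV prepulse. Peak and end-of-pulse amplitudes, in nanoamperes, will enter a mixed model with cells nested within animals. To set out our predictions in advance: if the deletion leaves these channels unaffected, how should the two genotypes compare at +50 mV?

Consider the myocyte that reaches the pipette. In a null pup, it has grown in a heart about five-eighths the normal mass, shared among a similar number of cells. Its volume is therefore roughly 63% of that of a wild-type cell. Its membrane area would be about 73% if shape were preserved, or nearer 63% if area tracked volume. With the same channels per unit of membrane, opening in the same way, it carries fewer channels in total.

Once the cell is patched, the pipette sets its internal potassium, nicardipine suppresses calcium current, and ouabain inhibits some pump current. The prepulse relieves inactivation, and the step to +50 mV opens potassium channels, some of which inactivate over the five seconds. These conditions are shared by both genotypes, and none removes the size difference. The amplifier sums current over the whole membrane, so both peak and end-of-pulse amplitudes inherit it. Blinding and nesting cells within animals cannot correct that.

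Residual series resistance is a smaller concern. As a rough example, 5 MΩ compensated by 80% leaves a 5 mV error at 5 nA. The larger wild-type currents would suffer slightly more error, narrowing the gap a little but not erasing a difference of about one-third.

If the channels are unaffected, null cells should therefore show raw peak and end-of-pulse currents roughly 25–40% smaller at +50 mV. For example, 5 nA in wild type would correspond to about 3.1–3.7 nA in nulls. Equal amplitudes would actually suggest increased current density in the nulls. Capacitance should be measured in every cell, and the mixed model should analyse pA/pF or include capacitance as a covariate. The prediction to register is lower capacitance and raw current in nulls, with similar current density, kinetics and normalised voltage dependence.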